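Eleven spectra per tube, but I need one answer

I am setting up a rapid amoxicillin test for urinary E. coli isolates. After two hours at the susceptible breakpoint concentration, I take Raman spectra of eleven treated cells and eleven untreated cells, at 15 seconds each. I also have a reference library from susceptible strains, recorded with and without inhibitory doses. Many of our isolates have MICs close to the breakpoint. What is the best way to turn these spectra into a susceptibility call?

Classify each treated cell separately, and call the isolate susceptible if at least six of the eleven show an effect. First subtract the same-day, same-strain control mean from every spectrum, library included. Then train a radial-kernel support vector machine to distinguish the library's inhibited cells from its untreated ones.

Close to the MIC, amoxicillin can push nucleic-acid and protein bands either way while leaving some cells unchanged. Averaging therefore makes susceptible isolates look resistant, and a linear boundary misses one group of responders. Few strains support this approach, so check held-out isolates against broth dilution.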